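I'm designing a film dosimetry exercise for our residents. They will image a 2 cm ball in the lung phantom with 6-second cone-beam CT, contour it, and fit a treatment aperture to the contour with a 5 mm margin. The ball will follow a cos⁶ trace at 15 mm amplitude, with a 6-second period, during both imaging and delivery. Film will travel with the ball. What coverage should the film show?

The exercise takes the outline visible in a quick image as the boundary of everywhere an object goes. Such an image favours the places where the object waits. Where it merely passes through, too few projections record it to build a solid shape, although it really was there.

Your ball waits at exhale, so the residents will outline little more than that resting position. Its full envelope is 50 mm long, comprising 30 mm of travel and its own diameter. A 5 mm margin won't bridge the gap, and the ball will move out of the aperture on inhalation. Expect underdosed film, which the class could easily blame on delivery.

This scan's envelope does not fade a little at a time as motion grows. With a 2 cm ball, it matches the 4DCT maximum intensity projection (MIP) through 10 mm amplitude, yet by 15 mm it has dropped to about 5 cc. That is 1.2 times the ball itself and around 40% of the MIP. To demonstrate proper coverage, either reduce the amplitude to 10 mm, or keep 15 mm and fit the aperture to the MIP. If you keep it, have the residents confirm the envelope on a 60-second scan before irradiating.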